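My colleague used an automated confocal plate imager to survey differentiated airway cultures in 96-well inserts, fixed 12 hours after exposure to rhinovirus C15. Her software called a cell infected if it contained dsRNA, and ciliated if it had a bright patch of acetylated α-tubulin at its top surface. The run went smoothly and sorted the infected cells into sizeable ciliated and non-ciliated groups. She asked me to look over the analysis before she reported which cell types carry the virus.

I told her that the classifier depends on a feature that infection alters. By 12 hours, ciliated cells can lose apical acetylated tubulin while retaining the lineage transcription factor FOXJ1. Her software would file those cells as non-ciliated, and a longer exposure would not restore their tufts.

I recommended staining spare wells with FOXJ1 added, setting its threshold on donor-matched mock wells, and collecting full-depth stacks at steps of 1 µm or less. The software should link each dsRNA signal to its own nucleus and call FOXJ1-positive cells ciliated. A separate column should record tubulin as apical, dispersed or absent. Clearly tufted cells without FOXJ1 count as ciliated with a flag, and untraceable cells are set aside.

For each donor, she should divide ciliated infected cells by all scorable infected cells, then compare that with her original rule.

The evidence is limited and other labs' results are mixed, so I asked her to check it in her plates. If FOXJ1-positive cells lack tufts more often when infected than in neighboring or mock cells, damage is likelier than immaturity.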